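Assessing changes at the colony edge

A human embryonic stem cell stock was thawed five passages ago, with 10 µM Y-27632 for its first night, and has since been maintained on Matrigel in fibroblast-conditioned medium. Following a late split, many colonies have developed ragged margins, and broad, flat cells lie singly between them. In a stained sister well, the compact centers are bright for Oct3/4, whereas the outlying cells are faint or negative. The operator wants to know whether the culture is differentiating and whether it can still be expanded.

The usual interpretation is correct: this culture is partly differentiating and needs cleaning up. Separation alone would not prove that. During sustained ROCK inhibition, myosin II-dependent junctions weaken, and human ES cells can live apart while remaining pluripotent, notably on untreated polystyrene in conditioned medium. Such cells are compact, have large nuclei and retain Oct3/4. The effect is reversible, however, and colonies re-form on Matrigel once the drug is withdrawn. A single exposure five passages ago cannot account for the present scattering, and the flattened shape and loss of Oct3/4 both point to differentiation.

Begin by surveying the whole living culture at low magnification. Mark colonies with tightly packed cells, prominent nucleoli and little cytoplasm. If few remain, thaw an earlier vial, since repeated rescue costs time and may select unusual cells.

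If good colonies are plentiful, scrape away the differentiated regions with a sterile tip and rinse off the debris. Cut the marked colonies into small pieces and transfer only those pieces to fresh Matrigel. Harvesting the entire well would carry the unwanted cells into the next passage.

Next, correct the likely cause. Feed daily, check the age of the conditioned medium and its bFGF supplement, and split before colonies merge or their centers pile up. Overgrowth and exhausted medium both encourage spontaneous differentiation.

Follow the culture for two or three passages, removing any small differentiated patches as they appear. Smooth margins should return, and the spaces between colonies should stay largely clear.

Finally, stain a sister well for Oct3/4 and Nanog, using a nuclear counterstain so that negative cells are included in the count. Divide marker-positive nuclei by total nuclei across several randomly chosen fields, and compare with a healthy culture of the same line. Resume expansion when both appearance and markers have recovered. If differentiation keeps returning, replace the culture from frozen stock.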